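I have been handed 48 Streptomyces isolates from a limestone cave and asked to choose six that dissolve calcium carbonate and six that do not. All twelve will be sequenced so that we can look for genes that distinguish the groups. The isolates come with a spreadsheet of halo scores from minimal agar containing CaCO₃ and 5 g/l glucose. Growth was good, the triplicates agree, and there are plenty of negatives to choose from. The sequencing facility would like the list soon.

First I need to retest the collection on minimal carbonate agar with no added sugar. Glucose can suppress clearing by cave Streptomyces on this base, enough to hide most of the dissolvers. If I trust the spreadsheet, I could end up comparing dissolvers with other dissolvers. The triplicates don't reassure me, because suppression would repeat on all three plates.

Per litre, I'll use 0.5 g L-asparagine, 0.5 g K₂HPO₄, 0.2 g MgSO₄·7H₂O, 0.01 g FeSO₄·7H₂O, 10 g agar and 2 g CaCO₃. A matching batch gets 5 g/l glucose, since a few strains may need it. I'll record the nitrogen source, because ammonium salts can cause acidification themselves.

If there is room, I'll add 1:100 nutrient agar with 2.5 g/l CaCO₃, with and without 2 g/l glucose. Sugar tends to help on that base, so its sugar-free version is the first I would cut.

Every isolate gets spotted on every medium and held at 28°C for four weeks beside uninoculated plates. I'll score growth and clearing separately, then calculate the fraction positive on each medium and on at least one, the latter being a lower bound. The evidence for suppression is narrow and its mechanism unknown, so I'll check its direction here by counting isolates that clear only without glucose against those that clear only with it.

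Then I can choose. A halo on any medium rules an isolate out of the negative group. That group must come from strains that grew but never cleared, including on sugar-free minimal agar, and I'll label them as showing no detectable dissolution on the named media. If fewer than six remain, the genome comparison needs redesigning. Either way, it will concern laboratory capacity and won't establish what happens in the cave.

I'll tell the facility to expect the list in about five weeks.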